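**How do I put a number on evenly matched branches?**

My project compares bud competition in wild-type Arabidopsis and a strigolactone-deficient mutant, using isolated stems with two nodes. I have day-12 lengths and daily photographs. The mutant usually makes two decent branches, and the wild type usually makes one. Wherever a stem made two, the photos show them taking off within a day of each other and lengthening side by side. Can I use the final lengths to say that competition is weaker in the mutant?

**Best answer**

Yes. Two decent branches are misleading when they form one after the other, with the first suppressing the second until its own growth ends. The latecomer then closes the gap, and the final measurement hides the earlier inhibition. Your photographs rule that out, because your pairs started together and elongated together.

Go ahead with the standard relative growth index. For each stem, divide the longer branch's day-12 length by the total for both branches. An even pair gives 0.5, and an outright winner gives nearly 1. A stem with branches of 33 and 27 mm, for instance, would score 0.55.

Include only stems on which at least one bud became active. The usual cutoff is growth faster than roughly 2.5 mm a day, provided that it separates the slow and fast phases in your material. State the percentage of stems that qualified in each genotype, and then compare their scores.

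A lower index in the mutant supports weaker competition. Mention the simultaneous growth in your write-up so that readers can see why that interpretation holds.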